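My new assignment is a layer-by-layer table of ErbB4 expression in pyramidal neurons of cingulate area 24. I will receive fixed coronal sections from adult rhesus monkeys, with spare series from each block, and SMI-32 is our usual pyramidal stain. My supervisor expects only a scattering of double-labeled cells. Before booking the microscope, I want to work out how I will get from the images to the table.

I cannot fill the pyramidal column from overlap alone. In this area, SMI-32 also stains the dendrites of some large multipolar cells that express ErbB4. They are likely to be interneurons, although unusual or obliquely sectioned excitatory cells haven't been excluded. With so few overlaps expected, they could make up my whole count. I need shape and an independent marker to agree.

First, I will stain one series with mouse SMI-32 at 1:2000 and rabbit anti-ErbB4 mAb-10 at 3 µg/ml. A second series gets rabbit anti-neurogranin at 1:2000 and mouse anti-ErbB4 mAb-77 at 3 µg/ml.

ErbB4 does not detectably overlap neurogranin in area 24, but I mustn't treat that as proof of absence. The second series contains different cells, its ErbB4 signal is weaker, and some principal neurons lack neurogranin. I will make sure the large cells still show up. If they fade, I can try keeping mAb-10 and its protocol throughout, with a marker raised in a host other than rabbit.

Next, I will follow double-labeled dendrites back through confocal stacks, looking for a pyramidal cell body with one dominant apical dendrite. This is workable, though it hasn't been shown to beat other tests. Stray processes stay unclassified.

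To test identity directly, I will repeat the first stain with anti-GAD67 from a third host. Nearby pyramidal cells and interneurons will be my controls, and single stains will check for bleed-through. I must read single planes, because GAD67 terminals surround pyramidal somata too. Signal inside a soma takes that cell out of the pyramidal count. Absent signal, or no double-labeled cells in the repeat, leaves identity unconfirmed. Parvalbumin would be less convincing, as some pyramidal neurons contain it.

My table will say "pyramidal" where shape and marker both support it, "multipolar neurons" where neither does, and "unresolved" for conflicts. I will keep "interneurons" for GAD67-positive cells.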